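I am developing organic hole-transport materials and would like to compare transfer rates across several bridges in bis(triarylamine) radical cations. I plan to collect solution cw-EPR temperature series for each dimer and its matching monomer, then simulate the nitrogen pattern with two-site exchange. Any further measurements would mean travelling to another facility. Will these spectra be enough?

Fit your spectra two ways before travelling. First use nitrogen plus a fixed Gaussian width that reproduces the monomer. Then exchange realistic trial proton couplings too, refitting the residual width. Stay at temperatures where tumbling is fast. Hopping averages unresolved couplings, and neglecting this is one candidate explanation, beside missing static broadening, for poor nitrogen-only fits in zinc porphyrin dimer cations. Your amines may behave differently. If both models fit well and give rates agreeing within uncertainty, keep the simpler one. Otherwise, obtain proton couplings from a spin-distribution model fitted to ENDOR and exchange the largest explicitly.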